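Tight error bars from repeated simulations of one protein are easily mistaken for proof that one force field, or model of atomic forces, beats another. Yet differences between proteins can exceed that advantage. Repetition measures only the variation that it allows to occur.

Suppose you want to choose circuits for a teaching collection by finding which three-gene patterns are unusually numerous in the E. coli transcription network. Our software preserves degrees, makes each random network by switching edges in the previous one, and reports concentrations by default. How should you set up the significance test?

One switching run, like one protein, may expose only part of the variation. It can stay among similar networks, making the random spread too narrow and an unremarkable circuit seem worth collecting. Even 10,000 networks can give very different significance on a rerun. Here, though, you need fresh runs rather than more biological systems.

Request at least four chains with different seeds, and keep every network's counts. Compare their histograms, means, standard deviations and verdicts. Where they differ, increase the switches before and between samples, and list any circuit still in dispute as unresolved.

Change the default statistic too. Concentration divides a pattern's count by all connected three-gene subgraphs, and randomization alters that total, so the two tests can even give opposite answers. For your question, specify counts beforehand and report concentrations alongside.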